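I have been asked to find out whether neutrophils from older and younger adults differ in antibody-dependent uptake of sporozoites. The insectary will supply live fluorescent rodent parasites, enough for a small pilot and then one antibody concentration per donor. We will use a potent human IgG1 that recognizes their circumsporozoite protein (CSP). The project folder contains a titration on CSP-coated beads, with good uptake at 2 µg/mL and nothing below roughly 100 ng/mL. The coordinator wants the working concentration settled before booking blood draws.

An uptake signal arises when a target collects enough IgG to engage a neutrophil's Fc receptors, so the curve in my folder describes the beads as much as the antibody. Live sporozoites can be taken up robustly at a few ng/mL, where beads show nothing. Their dense, repetitive CSP might explain that, though handling could also contribute.

This could decide the whole donor comparison. If I borrow 2 µg/mL, I may be a hundredfold or more above what I need, and saturation could hide a difference in sensitivity between age groups. At that dose the antibody could also kill parasites directly, muddling what I call phagocytosis.

My pilot will therefore begin about where the beads give out. I will run 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus wells without antibody. Each well gets about 10,000 sporozoites, incubated with antibody for 25 minutes at 37°C. Then I add 10,000 neutrophils, spin them together, incubate for another 25 minutes and measure uptake.

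Antibody can be depleted down here. IgG molecules per parasite are roughly 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count, so 5 ng/mL in 50 µL supplies about 100,000 each. Every donor must get the same volume and parasite count. I will also request salivary gland parasites throughout, since midgut ones may be engulfed more readily.

If material allows, I will confirm coating with anti-human IgG, check top-dose viability without neutrophils, and see whether an N297G version brings uptake to background.

The evidence behind this range is thin, and I do not know the midpoint. Uniformly high uptake will send me lower. A curve still climbing at the top will send me higher, with viability checks. I will then space doses closely around the midpoint and give the coordinator a concentration on that slope.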